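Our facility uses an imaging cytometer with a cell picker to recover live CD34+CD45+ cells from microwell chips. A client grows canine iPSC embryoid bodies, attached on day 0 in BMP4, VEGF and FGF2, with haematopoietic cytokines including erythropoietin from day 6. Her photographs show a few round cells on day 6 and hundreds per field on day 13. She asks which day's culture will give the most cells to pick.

The number available on day t is Y(t) = N(t) × f(t), where N counts viable cells and f is the double-positive fraction. Her photographs reflect only N, which keeps rising as erythroid cells accumulate. However, f peaks around days 6–7, when the cytokines have barely been added, and can approach zero by day 9. The product therefore collapses while the wells fill, whichever instrument collects the cells. Load chips on day 7, with days 6 and 8 alongside. This timing rests on one protocol and apparently one line, so compare Y across those days.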